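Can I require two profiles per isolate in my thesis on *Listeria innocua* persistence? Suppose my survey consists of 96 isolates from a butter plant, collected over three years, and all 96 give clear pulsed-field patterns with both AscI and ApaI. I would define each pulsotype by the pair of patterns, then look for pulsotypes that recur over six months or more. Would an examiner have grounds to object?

That rule is fine for the survey you describe. It causes trouble when a collection contains strains that type with AscI but give no usable ApaI pattern. Some Austrian dairy *L. innocua* behave that way, including abundant types that recur for years, and excluding them understates persistence. In that situation you would repeat the digests on fresh plugs beside a control, and try AscI typing if only those isolates failed ApaI again.

All 96 of your isolates have both patterns, however, so the rule excludes nobody. There are no failures to investigate, and dropping ApaI would only throw away information.

Cluster the patterns by Dice similarity and UPGMA, for which 1.5% position tolerance is a workable setting. Assign two isolates to the same pulsotype only when they are indistinguishable with both enzymes, and then compare first and last sampling dates. Your six-month cutoff is a reasonable choice, provided you explain that repeated introduction can also produce recurrence. State that every isolate was typeable, and proceed with two-enzyme pulsotypes.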